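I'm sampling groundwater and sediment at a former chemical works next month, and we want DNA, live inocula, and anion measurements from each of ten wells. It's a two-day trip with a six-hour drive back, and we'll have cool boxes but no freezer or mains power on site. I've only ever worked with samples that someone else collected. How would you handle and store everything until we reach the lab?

Split each sample three ways at the well, since each use needs different storage. Pump at low flow until pH and conductivity stabilize, and work from cleanest to dirtiest.

For DNA, pass 1 to 2 L through a 0.22 µm Sterivex using a battery peristaltic pump, expel the water, and fill with DNA/RNA Shield. Mix about 1 g of sediment into 9 mL of the same preservative. Dry ice also works, but needs a vented box outside the passenger compartment.

For inocula, fill sterile bottles completely and top up sediment jars with site water, using butyl stoppers for anaerobes. Keep them dark and cool, never frozen, and have media ready for your return.

For anions, filter 50 mL at 0.2 µm into polypropylene and chill without acid. Fluoride, chloride and sulfate keep for 28 days, but nitrate, nitrite and phosphate need analysis within about 48 hours, so book the instrument now.

Aim for 2 to 6 °C, replacing the ice overnight. Take daily field blanks, one duplicate and plenty of spare filters, since silty water clogs them. Get the site's contaminant list to settle protective equipment and purge water disposal, and rehearse one complete well with prelabeled bottles before leaving.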